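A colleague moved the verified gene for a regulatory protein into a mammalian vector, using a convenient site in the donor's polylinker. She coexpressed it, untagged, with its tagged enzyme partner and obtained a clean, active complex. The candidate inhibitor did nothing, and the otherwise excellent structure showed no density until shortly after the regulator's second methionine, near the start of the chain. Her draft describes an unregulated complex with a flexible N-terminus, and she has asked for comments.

The density begins just past an internal methionine, in a construct that carries inherited polylinker. Those bases may have moved initiation downstream, and purification through the partner would not exclude the shortened protein. Absent residues could explain both findings, although that remains an inference. She should remove the polylinker remnant, preserve the second residue, and build a control starting at that methionine. She should then compare the old, new and control complexes on a gel resolving 1–2 kDa and in inhibitor titrations. Neither claim should stand until her regulator gives a single band above the control.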